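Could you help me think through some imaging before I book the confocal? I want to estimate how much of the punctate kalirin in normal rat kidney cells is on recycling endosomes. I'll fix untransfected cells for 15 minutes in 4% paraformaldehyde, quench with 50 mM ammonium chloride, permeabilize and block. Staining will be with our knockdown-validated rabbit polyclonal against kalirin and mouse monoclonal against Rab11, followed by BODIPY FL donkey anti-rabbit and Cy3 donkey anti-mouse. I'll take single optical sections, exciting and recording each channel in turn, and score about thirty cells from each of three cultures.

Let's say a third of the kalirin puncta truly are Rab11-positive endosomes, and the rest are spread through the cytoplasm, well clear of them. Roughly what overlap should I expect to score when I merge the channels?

BODIPY FL and Cy3 are fairly close spectrally, so my first thought is whether the secondaries could make yellow puncta on their own. That would require one dye to register strongly in the other's channel, or one secondary to bind the wrong antibody. Sequential acquisition with the usual emission windows largely removes the first route, since the Cy3 laser barely excites BODIPY FL and Cy3 emits very little in the green window. Both secondaries come from donkey, so they should ignore each other, and rabbit and mouse primaries are readily distinguished by ordinary multiple-labelling reagents. Your kidney cells also make no rat immunoglobulin for the anti-mouse to pick up. I see no reason for this pair to shift the count appreciably.

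With the remaining puncta well clear of the endosomes, chance overlap in single sections should be small too. Expect roughly a third of kalirin puncta to score as Rab11-positive, with some scatter between cultures. Use total kalirin puncta as the denominator, average within each culture, and go ahead with the booking.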